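Whenever an incidental trait adds to a score, candidates rich in it gain an unearned lead. In aligning microscope images, mutual information measures how well one image's labels predict another's, whatever they mean. A region containing both bare glass and tissue can consequently outscore the correct location.

In memory research, answering "new" to a near-copy of a studied scene counts as detecting the alteration. Someone who never retrieves the scene answers identically, so a category that prompts more retrieval failures can top the ranking.

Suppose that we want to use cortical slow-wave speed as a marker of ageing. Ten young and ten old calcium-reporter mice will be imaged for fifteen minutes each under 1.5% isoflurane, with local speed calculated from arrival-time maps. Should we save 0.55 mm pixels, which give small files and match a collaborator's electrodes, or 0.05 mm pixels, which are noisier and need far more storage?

Large pixels merge whatever structure lies within them, and the groups may possess different amounts. Merging probably cancels arrival-time gradients of differing orientation, which raises their inverse, the calculated speed. A broken-up front thus earns credit much as mixed glass and tissue or a forgotten scene does. Whether ageing breaks up fronts must be measured, but if it does, old cortex could appear faster while being slower.

Glass can be labelled, and participants can be offered a "similar" response, but detail discarded at acquisition is gone. Coarse sampling makes complex waves look planar as well as fast, so the small files could reverse the ranking and still appear sound. Choose 0.05 mm. Produce successively coarser copies down to 0.55 mm, identify waves independently in each, and graph speed and planarity by age and spacing. Accept an age ranking only if it survives toward the finest scale, and use the coarsest copy for comparison with the collaborator.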